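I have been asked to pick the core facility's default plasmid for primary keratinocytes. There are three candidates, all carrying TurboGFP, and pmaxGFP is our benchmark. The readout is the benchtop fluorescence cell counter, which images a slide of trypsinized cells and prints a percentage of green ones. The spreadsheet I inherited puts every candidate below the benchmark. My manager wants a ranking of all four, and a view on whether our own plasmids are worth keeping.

What makes this counter call a cell green? It uses an intensity cutoff, so the percentage depends on brightness as well as on who received DNA. That worries me, because all three losers share a reporter that the winner lacks. TurboGFP is a nonaggregating relative of the benchmark's GFP, and that substitution alone can reduce both signal and the number counted. I cannot rank all four backbones from this spreadsheet.

My main job is therefore cloning. I will put our TurboGFP into the pmax backbone, and make sure the coding region and translation start context are identical across all four TurboGFP plasmids.

I also need to check the maps for position. Coming first in a bicistronic message costs about a third of expression, and following an IRES costs roughly another threefold. Any mismatched candidate gets the same cassette as the others.

I will call each candidate A, the rebuilt benchmark B, and the original C. All go into keratinocytes in equimolar amounts, with a nonfluorescent plasmid to set the cutoff. Counter settings stay fixed. Since density, passaging and reagent can shift things twofold, I will run the full set on three separate days.

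I will export intensities along with percentages and form ratios within each day. The ranking comes from A/B, while B/C gives the reporter's contribution. The old sheet shows only their product, A/C.

A candidate that equals B while both trail C has a backbone worth keeping. For one that trails B, I will test the promoter and intron first.

Then I will plot the intensities to see whether positives run into the negatives, making the count sensitive to brightness. I will say nothing about delivery without something like plasmid qPCR on isolated nuclei.

Support for the reporter effect is slim, and the aggregation explanation is unproven, so I will rely on our measured B/C.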